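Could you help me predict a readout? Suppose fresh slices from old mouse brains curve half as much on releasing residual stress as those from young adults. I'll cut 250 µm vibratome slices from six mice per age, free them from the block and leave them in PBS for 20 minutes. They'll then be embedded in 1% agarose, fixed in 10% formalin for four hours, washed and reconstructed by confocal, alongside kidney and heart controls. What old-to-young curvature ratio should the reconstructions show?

I'm starting with a fresh curvature ratio of 0.5, so I need to see whether any later step changes one age group proportionally more than the other. Cutting and freeing the slices converts some stress into bending during the 20 minutes in PBS. Some stays unreleased or becomes in-plane expansion, but the supposed ratio already includes that.

Next comes embedding, where I could lose shape by folding a slice or pressing it against the dish. Liquid agarose supports nearly all the tissue's weight, much as PBS does, so gentle handling in agarose just above its gelling temperature should preserve the bend. Once set, the gel holds that shape even if the stress subsequently relaxes.

Could formalin then shrink or warp it? That would worry me in a free slice, but these are already encased in a gel typically stiffer than fresh brain, and crosslinking stabilises the existing shape. Equal shrinkage cancels in the ratio. Even a rough allowance of 5% extra linear shrinkage in one group would only move it to about 0.48 or 0.53. Erasing the difference would take a twofold, age-specific distortion, which I find implausible here.

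Washing removes fixative while the slice stays embedded. Confocal imaging may lose deep signal, but I only need the near surface to recover curvature, and both ages share the same optics.

I'd expect an old-to-young curvature ratio of about 0.5, with kidney staying comparatively flat and heart clearly bending.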